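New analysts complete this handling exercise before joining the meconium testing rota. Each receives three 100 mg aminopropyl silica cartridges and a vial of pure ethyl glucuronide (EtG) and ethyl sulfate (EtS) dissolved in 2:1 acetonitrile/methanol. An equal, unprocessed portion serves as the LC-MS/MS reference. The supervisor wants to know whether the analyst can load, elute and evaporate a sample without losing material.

1. Check the vial label. Meconium extracts need staged elution (ammonia in acetonitrile, then 1% and 3% methanolic formic acid) because their impurities otherwise accompany the analytes. This vial contains no matrix, so one elution suffices.
2. Condition with methanol and 1% aqueous formic acid to charge the sorbent, then load, rinse with methanol and dry.
3. Elute with 5% ammonium hydroxide in methanol, because it releases both compounds almost completely.
4. Evaporate, reconstitute and compare areas with the reference, since a substantial shortfall here points to handling losses.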